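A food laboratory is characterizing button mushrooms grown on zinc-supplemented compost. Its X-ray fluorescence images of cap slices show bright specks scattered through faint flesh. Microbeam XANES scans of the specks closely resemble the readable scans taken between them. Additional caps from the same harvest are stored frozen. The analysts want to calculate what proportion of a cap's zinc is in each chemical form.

Record bulk XANES on the matched caps and compare it with the specks. Keep the caps frozen, or illuminate intact material broadly, since fresh grinding can mix zinc with vacuolar acids. The need for this measurement follows from how the signal forms.

**Begin with one pixel.** Its net counts scale roughly with its zinc content, and its scan becomes readable only above some threshold. Readable positions between specks may therefore be moderately enriched. Their resemblance to specks leaves everything below the threshold untested, however many you collect. A bulk spectrum includes that zinc.

**Find the sampled range.** Put every position on the intensity histogram, adjusted for thickness, and class it as high, moderate or low. Longer counting, a wider beam or summed weak scans can extend the range downward.

**Sum over pixels.** For a representative image, define w as the background-subtracted counts within the sampled range divided by the total. A form with fraction f there contributes w × f of all zinc. The remainder, with unknown fraction f_rest, contributes (1 − w) × f_rest. Hence

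f_bulk = w × f + (1 − w) × f_rest.

Setting f_rest to zero and one gives limits of w × f and w × f + 1 − w. Supposing w = 0.25 and f = 0.8, the form could make up 20% to 95% of the cap's zinc.

**Obtain f_bulk directly.** Fit bulk and point spectra with shared standards and calibration. If histidine and malate are candidates, histidine's edge lies about 1 eV lower, with a weaker, broader white line. Malate can also stand for citrate or hydrated zinc. Verify coordination by EXAFS: Zn–O/N distances are about 1.96–2.03 Å when tetrahedral and 2.06–2.12 Å when octahedral.

**Close the balance.** Representative point spectra should combine to reproduce the bulk. Otherwise, suspect unsampled zinc or preparation. This check matters because the supporting evidence is sparse and comes from leaves. Lacking bulk data, give only local forms and loadings, and declare whole-cap speciation undetermined.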